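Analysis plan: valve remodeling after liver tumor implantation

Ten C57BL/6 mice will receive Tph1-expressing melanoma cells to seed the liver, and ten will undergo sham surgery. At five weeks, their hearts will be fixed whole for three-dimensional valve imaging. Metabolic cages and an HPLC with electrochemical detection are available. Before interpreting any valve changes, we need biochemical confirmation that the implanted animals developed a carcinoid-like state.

The primary biochemical endpoint will be urinary serotonin itself, expressed as ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]. The clinical marker, urinary 5-HIAA, can remain near sham levels in such mice while their right heart valves enlarge. It will therefore be secondary, and an unchanged value will not count as model failure. Peripheral blood can also miss the excess, and cardiac puncture could damage the valves.

Each mouse will provide urine over its final 24 hours in an individual metabolic cage. Samples will be frozen promptly, then thawed, centrifuged at 2,000 × g for ten minutes at 4°C, and acidified to pH 2–3. We will quantify unconjugated serotonin by C18 HPLC against 50–5,000 nM standards and measure creatinine in the same sample.

We will compare log ratios between groups, plot them against tricuspid and pulmonary valve volumes, and verify that the left valves are spared. Because the evidence is limited and results differ between laboratories, the analyst should first check both analytes in pilot urine from tumor and sham mice.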